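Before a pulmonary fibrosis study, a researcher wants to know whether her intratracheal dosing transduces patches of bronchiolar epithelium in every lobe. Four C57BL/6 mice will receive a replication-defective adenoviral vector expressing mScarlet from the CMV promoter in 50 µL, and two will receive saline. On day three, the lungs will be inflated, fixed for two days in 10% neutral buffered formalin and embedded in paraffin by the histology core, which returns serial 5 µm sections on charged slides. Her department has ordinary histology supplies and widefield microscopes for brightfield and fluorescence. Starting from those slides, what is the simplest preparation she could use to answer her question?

The question requires seeing positive patches and placing them in the bronchioles of each lobe. It does not require counting every weakly expressing cell. The preparation therefore depends on whether enough mScarlet fluorescence remains in the sections to make antibody staining unnecessary.

Processing is the main concern. Formalin, alcohols and hot wax all reduce fluorescent protein signal, which is why paraffin sections are usually immunostained. However, the loss need not be complete, although labs report mixed results across reporters and tissues, even with strong expression. The chromophore is covalently formed inside a compact barrel, crosslinking holds the protein in place, and molecules that remain folded can fluoresce once returned to neutral buffer. An adenoviral CMV cassette should be expressing strongly by day three, and mScarlet is very bright, so even a modest surviving fraction should reveal transduced cells in a 5 µm section.

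Autofluorescence could obscure that signal, since fixed lung contains glowing elastin and red cells. Background is generally lower in the red channel than in the green, though, and neither fibers nor blood resemble runs of epithelial cells filled with fluorescence beside dark neighbors. The two saline mice will show what background looks like after identical processing.

Anatomy does not demand a stain either. Bronchioles are recognizable from their lumens and cuboidal lining using tissue background or transmitted light. Hematoxylin and eosin would actually interfere, because eosin fluoresces strongly. Patchy delivery means that one plane can miss a positive airway, but the serial sections already provide more tissue to inspect.

She should dewax in xylene, rehydrate through graded ethanol to PBS, coverslip in aqueous medium and view native mScarlet with a TRITC or Texas Red filter, comparing saline sections at the same exposure. No retrieval or antibody is needed. I think this is likely to work, although two days of fixation risks hiding dim patches. As the one precaution, she should keep adjacent slides unstained, so that any apparently negative lobe can be checked with an anti-RFP antibody before her dosing is blamed.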